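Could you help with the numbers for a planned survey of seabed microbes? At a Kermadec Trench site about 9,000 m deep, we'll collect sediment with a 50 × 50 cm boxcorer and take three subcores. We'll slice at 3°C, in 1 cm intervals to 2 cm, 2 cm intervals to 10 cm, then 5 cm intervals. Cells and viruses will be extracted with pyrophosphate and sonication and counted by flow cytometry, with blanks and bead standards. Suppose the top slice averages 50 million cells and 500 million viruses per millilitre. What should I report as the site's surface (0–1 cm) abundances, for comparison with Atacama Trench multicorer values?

Taken at face value, the surface holds 5 × 10⁷ cells and 5 × 10⁸ viruses per millilitre. However, a boxcorer's bow wave and sloshing during recovery can remove a centimetre or more of soft surface sediment, which a multicorer usually preserves. That is your entire target layer. Counts generally decline with depth, so the loss would probably bias Kermadec low against Atacama, and all three subcores would share it.

Report these values as the top recovered centimetre of a box core, with surface loss unknown. They won't support a true 0–1 cm comparison unless you use a multicorer or verify the interface, for example against an undisturbed companion core.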